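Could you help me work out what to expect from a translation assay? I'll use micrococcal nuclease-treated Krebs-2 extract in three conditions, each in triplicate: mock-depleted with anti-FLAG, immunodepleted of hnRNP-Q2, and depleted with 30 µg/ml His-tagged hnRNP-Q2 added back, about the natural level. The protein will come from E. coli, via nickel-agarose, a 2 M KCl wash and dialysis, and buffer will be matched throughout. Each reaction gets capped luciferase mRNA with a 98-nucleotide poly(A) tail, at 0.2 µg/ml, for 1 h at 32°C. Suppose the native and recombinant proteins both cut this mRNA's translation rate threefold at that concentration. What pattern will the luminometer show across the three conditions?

The luminometer reports active luciferase accumulated over the hour, so with equal mRNA and similar lag times, light should track translation rate. The mock extract contains the repressor, the depleted extract lacks it, and the add-back restores it.

Now imagine we got a convincing pattern for the wrong reason. Matched buffer can't reveal something that travels with the recombinant protein, such as a bacterial RNase, which would lower the signal and mimic restored repression. But it would have to destroy much of the reporter, and the 2 M KCl wash should strip most loosely bound nucleases and nucleic acids, with dialysis then removing the salt. Since we're taking the protein itself to repress threefold, substantial contamination would push the add-back below mock. That seems unlikely here.

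The anti-FLAG control also can't show what leaves specifically with hnRNP-Q2. If we removed enough PABP, translation of this tailed message would suffer and mask the relief. However, nuclease treatment breaks up most RNA bridges between the proteins, so a large loss is unlikely. Leftover hnRNP-Q2 would also shrink the rise, but a few percent remaining should matter little.

We should therefore see low, high, low: roughly 1 : 3 : 1 for mock, depleted and add-back. The depleted extract should give about three times the mock signal, or slightly less if depletion is incomplete, and 30 µg/ml recombinant hnRNP-Q2 should bring it back to about the mock level.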